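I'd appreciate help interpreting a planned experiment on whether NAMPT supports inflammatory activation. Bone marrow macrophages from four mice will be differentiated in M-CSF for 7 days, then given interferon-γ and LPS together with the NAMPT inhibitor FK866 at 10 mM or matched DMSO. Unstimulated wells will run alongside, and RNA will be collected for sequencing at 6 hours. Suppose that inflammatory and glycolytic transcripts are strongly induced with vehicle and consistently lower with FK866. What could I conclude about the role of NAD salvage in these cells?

The concentration is the first thing I would check. FK866 inhibits NAMPT at low nanomolar levels and is commonly used on cells at about 10 to 100 nM, so 10 mM is roughly 100,000 to a million times higher. It amounts to about 4 mg/ml of a poorly water-soluble compound, making precipitation, membrane damage and off-target effects likely. Even a 100 mM stock would bring 10% DMSO with it.

Matched DMSO accounts for the solvent alone. Cells injured by the drug would fail to induce inflammatory and glycolytic genes, and would do so consistently across all four mice. Also, NAD falls only as the existing pool is consumed, so you cannot assume substantial depletion by 6 hours, although activation speeds turnover.

As written, the result would tell you essentially nothing specific about NAD salvage, because nonspecific injury is the likelier explanation. Check whether 10 nM was intended, then titrate about 1 to 100 nM with DMSO at or below 0.1%, measuring NAD and membrane integrity at harvest and pretreating if depletion is slow. Include rescue with NMN or nicotinamide riboside, which bypass NAMPT. If transcripts fall in viable, NAD-depleted cells and recover with rescue, you can conclude that salvage supports activation.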